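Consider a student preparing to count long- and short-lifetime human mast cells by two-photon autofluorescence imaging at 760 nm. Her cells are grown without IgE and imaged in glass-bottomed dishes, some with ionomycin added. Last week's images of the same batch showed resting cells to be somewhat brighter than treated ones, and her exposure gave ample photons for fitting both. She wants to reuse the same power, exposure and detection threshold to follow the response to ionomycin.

She can go ahead. Culture settings become misleading when they are carried into living human dermis. There the brightness order reverses, with short-lifetime cells about 2.5 to 2.7 times brighter, and exposure and thresholds must be chosen for the faint long-lifetime cells to avoid undercounting them.

Her measurements, however, stay in unsensitized culture, the same material on which she established her settings. In such cultures, resting cells with long lifetimes are about 1.4 times brighter than ionomycin-activated cells. Her images agree with that order, and even the dimmer cells supply enough photons. The modest reversal associated with IgE sensitization does not apply either.

She should therefore image control and treated dishes with her existing settings. For each cell, she fits two exponentials and combines the amplitudes a and lifetimes τ as τm = (a1τ1 + a2τ2)/(a1 + a2). She then defines the groups from her own distributions and compares their proportions over time. Tripling the exposure for the long-lifetime cells would only add time and light dose.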